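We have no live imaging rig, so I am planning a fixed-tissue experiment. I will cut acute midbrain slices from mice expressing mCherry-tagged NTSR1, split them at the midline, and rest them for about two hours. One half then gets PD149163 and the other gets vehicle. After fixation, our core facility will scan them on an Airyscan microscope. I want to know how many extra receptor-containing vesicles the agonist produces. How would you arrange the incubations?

The incubation that needs most care is the two-hour rest. Neurotensin probably escapes during cutting and can pull NTSR1 inside before you treat anything. Both halves would then contain vesicles and have less surface receptor left to respond, narrowing the difference between them. Fixed images cannot tell you when a vesicle formed.

1. Recover all halves for 30 minutes at 33 °C with the reversible antagonist SR48692 at 1 μM, and keep it present during room-temperature holding.
2. Only when the assay begins, rinse them into warm, carbogenated, drug-free ACSF. Fix a few as a starting reference.
3. Give paired halves 10 μM PD149163 or vehicle for 30 minutes, then fix and count. This much agonist works despite leftover antagonist, although low doses and onset times could be distorted.
4. Include tissue that stays in antagonist until fixation. Expect some puncta even there.

Support for the pretreatment is qualitative and comes from live imaging, so process some pairs without it to see what you gain. If protected tissue has crisp membranes but responds weakly, extend the rinse.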